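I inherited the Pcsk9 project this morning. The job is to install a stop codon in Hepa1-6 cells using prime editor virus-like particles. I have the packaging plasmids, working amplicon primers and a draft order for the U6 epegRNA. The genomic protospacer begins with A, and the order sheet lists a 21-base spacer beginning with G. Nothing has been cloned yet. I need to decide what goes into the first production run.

That twenty-first base must be the customary G for U6. I would accept it for transfection, but these cells will get a single small dose of editor, and the guide is likely to be limiting. The overhang probably weakens loading onto Cas9. At some targets it leaves only a third to a fifth of the editing, so I am changing the order.

My lead construct will use exactly the 20 bases upstream of the PAM, beginning with A. A second will swap that A for G, staying at 20. The draft becomes my comparator. I must also check that our backbone does not supply a G of its own.

I will make and concentrate all three together, equalize particle numbers by capsid ELISA, and run replicated dilutions. Around day three I will sequence and calculate the fraction of all aligned reads with the correct stop and no indel. Saturated doses could hide a difference, so I will rank the guides below those. Support for this design rests on few targets, and I cannot assume which version suits mine.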